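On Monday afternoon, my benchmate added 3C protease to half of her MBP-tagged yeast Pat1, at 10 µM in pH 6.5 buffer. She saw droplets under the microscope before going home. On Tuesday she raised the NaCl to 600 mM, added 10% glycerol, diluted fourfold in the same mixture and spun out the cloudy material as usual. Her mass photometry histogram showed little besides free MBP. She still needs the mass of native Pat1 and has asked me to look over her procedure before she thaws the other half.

Her Pat1 probably left with the pellet, which a gel can confirm. Pat1 condensates resist both salt and glycerol, and they form below 1 µM, well under her final 2.5 µM. They do dissolve in arginine, and take less of it after an hour than after a day. The essential change is to use arginine and to use it early.

She should leave most of the remaining fusion intact and cleave a little at 10 µM in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, since acidity tends to favor condensation. Within an hour of seeing droplets, she should add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, holding protein concentration constant, with salt and glycerol tubes for comparison.

After microscopy and a spin, she should load equal volumes of supernatant and unspun sample on a gel. The supernatant Pat1 band divided by the unspun band gives the soluble fraction, and the lowest dose with almost full recovery wins. This check matters because the supporting evidence comes from imaging and does not establish yield.

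With so little stock, she should verify that 3C cuts in that dose and then digest in it, retaining arginine through every column and spin. If she prefers to purify by pelleting, she must first show that a trial pellet redissolves. She can then cleave without additive, spin promptly, rinse briefly, resuspend at once in arginine and clarify, keeping all fractions. Monday's material may be past saving.

She should measure on the day of cleavage, diluting at the last moment and matching residual arginine in the blank and calibrants. Two residual levels will help reveal whether arginine loosens oligomers. Finally, she should compare mass, aggregates and ideally binding with Pat1 that never condensed, because dissolved protein is not necessarily folded.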